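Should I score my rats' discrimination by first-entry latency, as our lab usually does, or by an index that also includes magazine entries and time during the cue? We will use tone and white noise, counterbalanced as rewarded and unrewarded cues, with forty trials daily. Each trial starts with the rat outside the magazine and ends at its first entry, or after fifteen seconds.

Most people would ask whether one sound is simply more arousing, but your counterbalancing covers that.

The subtler issue is trusting a single indicator across individuals. That fails when some carry the target in a form the indicator cannot see, as when a PCR screen rejects true members of a Listeria clone that lack its marker gene. With fixed-length cues, rats can show learning by staying, revisiting or hurrying, so any one score can miss learners.

This requires that those alternatives be available, and your trials stop at the first entry. No rat can revisit or linger during the cue. Entry count is zero or one, which the latency record already tells you, and time inside is essentially nil. The index would add no information.

Use latency. Record trials without an entry as timeouts at fifteen seconds, and compare the cues across sessions as you normally would.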